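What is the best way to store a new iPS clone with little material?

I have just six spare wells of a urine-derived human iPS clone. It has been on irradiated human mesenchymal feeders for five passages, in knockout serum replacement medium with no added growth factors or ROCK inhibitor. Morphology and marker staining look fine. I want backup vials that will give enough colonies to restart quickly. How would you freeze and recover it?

Most people would reach for collagenase, keep the fragments large, and add bFGF after thawing. With your feeders, that is likely to reduce the colony number. Added bFGF impairs recovery in this setting, and fully dissociated cells can beat fragments, plausibly because there are so many more of them and cryoprotectant reaches them more uniformly.

Instead, cover each PBS-washed well with 1 ml of Accutase and warm at 37°C until the colonies separate readily. Pipette softly into single cells and add about 4 ml of medium. Filter through a cell strainer, count, pellet for five minutes at about 200 × g, and freeze in your usual DMSO medium, one well to a vial. Recover on fresh mesenchymal feeders with no bFGF at any stage.

The evidence is narrow, so spend two wells comparing the harvests. Seed a twelfth of each vial into each of three wells, count undifferentiated alkaline phosphatase-positive colonies at about day 12, and multiply the mean by twelve. Karyotype the recovered cells and repeat your staining. Don't carry this recipe over to mouse feeders, where bFGF is needed to prevent differentiation.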